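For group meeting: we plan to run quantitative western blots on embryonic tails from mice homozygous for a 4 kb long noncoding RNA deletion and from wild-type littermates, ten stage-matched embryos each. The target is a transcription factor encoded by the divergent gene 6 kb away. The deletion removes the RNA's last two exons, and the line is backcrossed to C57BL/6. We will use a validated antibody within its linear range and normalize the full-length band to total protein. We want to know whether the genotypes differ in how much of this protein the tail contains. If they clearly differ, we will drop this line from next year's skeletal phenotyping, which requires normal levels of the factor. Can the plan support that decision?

Let's start at the gene and ask whether the deletion could change the protein itself, so that the blot misreads it. The two genes point away from each other, which puts the RNA's last exons at the end farthest from the factor's coding sequence. So we aren't cutting into the protein. We might be removing an enhancer along with those exons, and that would matter a great deal if we were claiming that the RNA regulates its neighbour. But abnormal levels make the line unsuitable whichever way they arise.

The backcross has a similar limit, since a gene 6 kb away will almost certainly keep the founder's sequence. If a linked variant changes expression, though, it travels with the line and is just as much a problem for the phenotyping. Could one change antibody binding instead? Common laboratory strains differ at something like one amino acid in a thousand, so hitting a short epitope is a remote prospect, even if the founder wasn't C57BL/6.

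Now the protein is in the tail, where its level can change quickly with development. Stage-matched littermates deal with that. Mutant tails could have fewer expressing cells rather than less protein per cell, and a blot can't tell those apart, but you're asking how much the tail contains, and either would count. Small differences in where each tail is cut should add scatter, which ten embryos per genotype will let you see.

Then we lyse it. Some factor could stay with the chromatin or be degraded, but it's the same protein in the same tissue going through the same procedure, so handling losses should be shared. If the mutant embryo itself converts more into fragments, the full-length band falls, and that is a real shortage of intact factor. At detection, the validated antibody and linear range cover identity and saturation, while total protein avoids relying on a housekeeping gene that might also respond.

Is ten enough? If variation between embryos is around 20%, the standard error of the difference is about 9%, so a change of 30% should usually be clear. A subtler one could be missed, but your decision is triggered by finding a clear difference.

So yes, the plan supports that decision. Run it as designed, and drop the line from the skeletal phenotyping if the genotypes clearly differ.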